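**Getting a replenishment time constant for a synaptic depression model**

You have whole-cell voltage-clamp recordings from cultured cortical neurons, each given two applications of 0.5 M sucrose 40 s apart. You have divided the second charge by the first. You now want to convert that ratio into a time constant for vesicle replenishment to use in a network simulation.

Check access resistance first. Sucrose can roughly double it by the second application, shrinking that response and making replenishment look slow. Evidence for that size is limited, so measure your own. Apply a 5 mV hyperpolarizing step about 100 ms before each application, and divide 5 mV by the peak capacitive current. Multiply each response's peak by its uncompensated resistance. Unless both voltage errors are negligible beside the driving force, the raw ratio cannot fix a time constant. Use it only to compare groups with similar currents and resistance changes, and simulate a range of time constants.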